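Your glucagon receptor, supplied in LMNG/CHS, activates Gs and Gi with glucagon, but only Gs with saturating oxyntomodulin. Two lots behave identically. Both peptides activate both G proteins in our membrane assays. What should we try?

My best bet is that oxyntomodulin needs a lipid environment to drive Gi detectably, since it works in your membranes. Even in LMNG/CHS, a receptor can lose one ligand's response at one G protein and keep the rest. Gi is a secondary partner for this receptor, and oxyntomodulin can behave as a partial agonist, so that pairing could be the first to disappear. Two matching lots and the other three responses argue against faulty material, but cannot rule out an effect of the detergent they all share.

First, repeat the comparison in lipid using the same lot, testing both G proteins with vehicle and each peptide. For a quick test, preincubate the receptor with 10 to 50 µM detergent-solubilised POPC/POPG, or try 12% DMPC:CHAPSO bicelles at 2.8:1. The more decisive test, and the likely fix, is reconstitution into MSP1E3D1 nanodiscs with 3:2 POPC:POPG and about 10% cholesterol. Use myristoylated Gαi and prenylated Gβγ, since soluble versions lose much of the benefit of a bilayer. Measure each response against vehicle in the same environment. A rise in the oxyntomodulin response relative to glucagon would point to the lipid environment.

You can also make the detergent assay more sensitive. Try 0, 0.1 and 1 µM added GDP, since weaker agonists struggle to displace it, and raise the receptor concentration three- to fivefold. Titrate Gi to about 1 to 2 µM and follow a time course for 60 to 90 minutes. Keep final LMNG low and matched, around 0.001 to 0.005% with a tenth as much CHS, counting what comes in with the proteins. Run glucagon, vehicle and receptor-free controls throughout, because basal exchange will rise too. If a response appears, the coupling in detergent was below your detection limit.

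Less likely, the membrane response depends on something else in those cells, such as an accessory protein or the GLP-1 receptor, which oxyntomodulin also activates. Check that it disappears with a selective glucagon receptor antagonist and in membranes lacking the receptor.

I'd start with the quick lipid test and run the GDP and protein titrations alongside, as they take an afternoon. If nanodiscs also fail and the membrane controls hold, use membranes for the Gi comparison. Either way, avoid calling oxyntomodulin Gs-selective from the detergent result.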